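Calibrations preserve the habits of the cases used to make them, and project those habits onto strangers.

Molecular modellers using AMOEBA shrink a description of each hydroxyl's charge distribution by an amount that suits small alcohols. In dilute glucose, that adjustment weakens hydrogen bonding at every hydroxyl, so the errors accumulate across the molecule.

Biochemists may correct gel bands using the dimness of an uncut fluorescent probe in solution. In the gel it can be much brighter, probably through chemical change to its quencher, so they overcount it. The mechanisms differ, but both corrections have left the territory where they were tested.

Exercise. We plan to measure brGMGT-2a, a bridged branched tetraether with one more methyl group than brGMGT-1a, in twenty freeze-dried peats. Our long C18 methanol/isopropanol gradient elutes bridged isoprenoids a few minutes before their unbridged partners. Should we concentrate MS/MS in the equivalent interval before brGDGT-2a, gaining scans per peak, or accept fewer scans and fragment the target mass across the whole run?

Solution. The narrow interval extends one family's rule to another, and so presumes that they behave alike. The isoprenoids occupy the position of the small alcohols or the dissolved probe. The likely error is an early window, making peat that contains the lipid seem to lack it.

There is a specific reason for doubt. The related brGMGT-1a elutes after brGDGT-1a, as twin peaks about 0.4 and 0.7 minutes later, for reasons unknown. Those offsets come from marine material on one method, so late elution of brGMGT-2a in peat is only a suspicion.

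Choose the whole run. Inspect the region just after brGDGT-2a first, then everything else. Require suppressed loss of a whole alkyl chain, since a ring gives the same formula as a bridge. Compare a characterised extract in normal and reversed phase, where the distributions should agree, and only then narrow the window.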